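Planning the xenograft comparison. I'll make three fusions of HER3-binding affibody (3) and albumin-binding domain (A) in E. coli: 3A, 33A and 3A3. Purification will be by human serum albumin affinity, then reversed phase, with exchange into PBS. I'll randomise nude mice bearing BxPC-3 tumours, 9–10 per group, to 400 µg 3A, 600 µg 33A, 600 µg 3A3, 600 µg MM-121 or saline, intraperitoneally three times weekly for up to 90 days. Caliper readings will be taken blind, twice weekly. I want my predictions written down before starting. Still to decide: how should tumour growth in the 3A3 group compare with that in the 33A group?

I'll begin with the doses. Both bivalent constructs weigh roughly 20 kDa, so 600 µg is about 30 nmol of either, with equal numbers of HER3-binding domains. Mouse plasma holds roughly 400 to 500 nmol of albumin, so the carrier will not run out. A small tumour with around a hundred million cells and tens of thousands of receptors per cell holds only picomoles of HER3. Even allowing for turnover and uptake by normal tissues, drug should be in large excess.

Could flanking the albumin-binding domain on both sides weaken it enough to shorten circulation? Albumin is present at hundreds of micromolar, and these domains typically bind with nanomolar affinity or better. Even a hundredfold loss would leave over 99% bound. Recovery on the albumin column also shows that binding works, albeit to human albumin. I would expect half-lives of roughly a day, leaving substantial drug between injections, so I dismiss this as a major distortion.

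Geometry is harder to predict. The central domain in 3A3 spaces the affibodies apart, whereas the inner affibody in 33A may be crowded. That could alter receptor bridging, internalisation or clearance. However, one working arm can block ligand binding, and at these doses a modest affinity difference should barely change occupancy.

My written prediction would be that both slow growth relative to saline, to a broadly similar degree, without eradicating the tumours. If they separate, I would tentatively favour 3A3 for its more accessible arms, but composition and dose alone do not justify predicting a large gap.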